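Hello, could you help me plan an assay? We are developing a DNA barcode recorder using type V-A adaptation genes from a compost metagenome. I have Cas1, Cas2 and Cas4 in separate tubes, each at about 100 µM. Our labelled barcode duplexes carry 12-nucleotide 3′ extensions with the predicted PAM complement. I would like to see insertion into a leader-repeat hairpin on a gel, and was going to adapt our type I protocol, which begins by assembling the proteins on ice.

Change that assembly step first. In type V-A, Cas1 can inhibit Cas4, so your extensions could stay too long to integrate and you would wrongly abandon the barcodes.

Begin with Cas4 and 10 nM duplex alone, in HEPES buffer at pH 7.5 containing 10 mM MgCl₂ and 1 mM DTT. Try 5 µM enzyme for 30 minutes at 18 °C, then vary the dose and time until you get shortened DNA that lasts. Nanomolar doses will probably do too little, and prolonged digestion can consume the barcode.

Only after trimming should you supply 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. Allow 30 minutes at 30 °C, stop with EDTA and proteinase K, and run a denaturing gel.

This inhibition is documented for only one system, and yours might need Cas1 for cutting. Keep a simultaneous reaction for comparison, and assay Cas4 cleavage with and without Cas1. Include no-Cas4 reactions on both extended and pre-trimmed barcodes. If your recorder needs a single enzyme reagent, try co-expressing and co-purifying the three proteins.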